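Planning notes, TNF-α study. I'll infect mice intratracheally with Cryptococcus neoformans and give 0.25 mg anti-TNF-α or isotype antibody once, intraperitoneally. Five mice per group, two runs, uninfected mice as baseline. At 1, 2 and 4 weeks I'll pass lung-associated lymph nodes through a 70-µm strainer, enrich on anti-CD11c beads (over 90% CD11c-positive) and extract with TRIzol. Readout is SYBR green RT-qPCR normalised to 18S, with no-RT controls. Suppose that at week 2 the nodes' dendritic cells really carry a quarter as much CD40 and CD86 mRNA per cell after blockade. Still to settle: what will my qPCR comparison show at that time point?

Let's ride along with a dendritic cell in a week 2 node. It is pushed through a strainer, coated with beads, held on a magnet and lysed, roughly one to two hours after leaving the mouse. Could that disturbance switch on CD40 and CD86 and erase the difference? It could if the cell sat warm for hours. But we have no warm digestion or culture, and bead enrichment is normally done cold, where transcription and decay nearly stop. Our cell should reach the TRIzol with much the same messages it had in the node.

Who arrives with it? Up to a tenth of its companions are CD11c-negative, probably mostly lymphocytes, and B cells do express CD40 and CD86. Suppose, generously, that they supply 10% of the control signal and ignore the blockade. We then measure 0.9 × 0.25 + 0.1, or about 0.33, which is still a threefold drop. To shrink it to twofold, they would need to supply a third of the signal, which is unlikely for a small minority of mostly RNA-poor cells. Some macrophages also carry CD11c, but dendritic cells should dominate this fraction from nodes. Blockade may leave us fewer cells, but normalising to 18S corrects for the lower yield.

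So we should see CD40 and CD86 at roughly a quarter to a third of the isotype level at week 2, or about 1.6 to 2 cycles later after normalisation. Provided we keep the cells cold and process both groups together, that is a fair reading of the real reduction in the dendritic cells.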